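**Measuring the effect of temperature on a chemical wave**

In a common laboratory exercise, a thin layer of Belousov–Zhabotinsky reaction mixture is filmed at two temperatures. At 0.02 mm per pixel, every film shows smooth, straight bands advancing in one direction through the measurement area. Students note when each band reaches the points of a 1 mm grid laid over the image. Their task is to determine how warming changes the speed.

Widely spaced points can overstate speed when fronts bend between them, because differently directed arrival-time gradients partly cancel. Unequal bending can even reverse a comparison. Here, the full-resolution films show straight bands at both temperatures, so the grid conceals no such structure and the standard calculation is appropriate.

Fit each band's arrival times to T = ax + by + c, and take its speed as 1/√(a² + b²). Average within each dish, compare replicate dishes between temperatures, and report the difference, with its uncertainty, as a change in propagation speed.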